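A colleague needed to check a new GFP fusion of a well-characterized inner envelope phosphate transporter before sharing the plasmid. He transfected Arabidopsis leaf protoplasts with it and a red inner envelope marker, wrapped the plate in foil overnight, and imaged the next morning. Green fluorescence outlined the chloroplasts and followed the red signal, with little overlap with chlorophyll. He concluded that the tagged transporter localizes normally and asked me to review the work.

I agree with his conclusion. Overnight darkness becomes a concern when an imported protein still has to travel to the thylakoids. That step can stall without light, leaving fluorescence in the stroma and inviting a wrong assignment. A suspected thylakoid protein with a diffuse signal would call for parallel lit and dark incubations.

This transporter belongs in the inner envelope, so its route involves no thylakoid delivery. It has also visibly arrived where it was expected. Weak overlap with chlorophyll would have been ambiguous alone, because stromal proteins show that too, but he included the marker that separates the two possibilities.

He can finish with the routine quantification, calculating Pearson coefficients for about 16 cells and unmixing GFP from chlorophyll if the microscope allows. Envelope localization should give a high value against the red marker and a low one against chlorophyll. The legend should say that the fusion colocalizes with the envelope marker, since images do not prove insertion. He has no need to repeat the experiment or give up the foil.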